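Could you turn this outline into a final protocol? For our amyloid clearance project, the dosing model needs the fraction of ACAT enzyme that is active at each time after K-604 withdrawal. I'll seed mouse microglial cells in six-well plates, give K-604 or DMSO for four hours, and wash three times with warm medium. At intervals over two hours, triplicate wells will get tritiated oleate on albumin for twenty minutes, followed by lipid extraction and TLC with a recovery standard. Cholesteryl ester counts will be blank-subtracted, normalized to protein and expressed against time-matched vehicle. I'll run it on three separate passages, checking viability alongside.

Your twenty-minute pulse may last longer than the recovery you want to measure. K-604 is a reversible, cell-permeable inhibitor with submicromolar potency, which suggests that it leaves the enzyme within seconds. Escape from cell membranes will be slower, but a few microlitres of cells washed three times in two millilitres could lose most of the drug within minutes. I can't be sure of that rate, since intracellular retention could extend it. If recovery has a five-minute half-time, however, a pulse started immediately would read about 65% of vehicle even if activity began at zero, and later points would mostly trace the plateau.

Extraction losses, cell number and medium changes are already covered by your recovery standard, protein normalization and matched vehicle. Would even an instantaneous pulse count active enzyme, though? It would only if both groups offered ACAT equal substrate. Four hours of inhibition may leave a cholesterol backlog, letting partly recovered enzyme match or exceed vehicle. Lysing at defined times and supplying excess cholesterol addresses both that bias and the blurred timing.

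One might expect dilution to release the drug. On the limited experimental evidence available, K-604 inhibition withstands the following preparation, something its potency could never have told you. Harvest a dose series without washout to confirm that in your cells.

Treat and wash as outlined, then lyse triplicates at 0, 5, 15, 30, 60, 90 and 120 minutes in buffered 2.5% CHAPS with 1 M KCl. Combine 10 µL lysate with 100 µL micelles containing 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. React with about 10 nmol labelled oleoyl-CoA on albumin for ten minutes at 37°C. Extract, count and normalize as planned across three passages, and model the ratio to matched vehicle.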